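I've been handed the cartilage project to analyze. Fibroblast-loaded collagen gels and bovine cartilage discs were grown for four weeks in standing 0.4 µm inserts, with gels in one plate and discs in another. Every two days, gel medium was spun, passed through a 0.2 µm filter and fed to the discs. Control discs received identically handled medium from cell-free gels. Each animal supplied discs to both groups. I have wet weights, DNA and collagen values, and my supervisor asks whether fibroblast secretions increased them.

Four weeks, fibroblasts and standing inserts make me pause over whose DNA I am measuring. When such inserts share a well, fibroblasts can get into the neighboring one by around week three and deposit cells and matrix on the specimen. Findings are sparse and differ from lab to lab, so anyone using that layout should check their own recipients for a source marker.

These tissues, though, lived in different plates. All that passed between them was spun, filtered liquid. There was no common floor and no transfer of cells, so the cells on these discs are their own. I have no reason to add lineage labels or empty inserts, and I can do the ordinary analysis.

1. I'll match each disc to its animal and treatment, and confirm that starting sizes were comparable.

2. I'll convert the DNA and collagen readings using their standard curves, allowing for blanks, dilutions and digest volumes.

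3. I'll express both per disc and per wet weight. I want both versions because swelling can lower a concentration without any loss of material.

4. I'll average replicate discs within each animal and treatment, since discs from one animal are not independent biological replicates.

5. For each animal, I'll subtract the control mean from the treated mean. I'll plot those differences and, if they look reasonably normal, report their mean with a 95% confidence interval. That is the mean ± t × SD/√n, where n is the number of animals and t has n − 1 degrees of freedom.

6. I'll describe the medium preparation in the methods, including the filter and feeding schedule.

If the values are higher with treatment, I'll write that fibroblast-conditioned medium increased them without contact between the tissues. Working out which change in the medium is responsible would be a later project.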